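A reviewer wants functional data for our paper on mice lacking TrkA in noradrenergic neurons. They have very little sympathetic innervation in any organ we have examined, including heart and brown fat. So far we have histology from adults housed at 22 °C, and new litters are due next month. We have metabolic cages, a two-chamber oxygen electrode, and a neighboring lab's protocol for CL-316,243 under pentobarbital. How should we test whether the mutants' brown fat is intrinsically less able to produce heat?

The most important change is to leave out the pentobarbital. With sympathetic loss this widespread, it can make competent brown fat appear badly defective. CL replaces the nerve signal to the fat, but the heart and lungs must still supply oxygen, and your mutants probably cannot overcome anesthetic depression of those organs. Matching doses between genotypes will not remove that bias. The evidence is sparse and the circulatory mechanism unproven, so pair awake recordings with a direct tissue test.

1. Raise the new litters at about 30 °C from birth. At 22 °C, controls recruit their brown fat through its nerves, creating a real difference that hours of warming cannot erase.
2. Weigh the adults and put each, awake, in its own metabolic cage at 33 °C. Record about 90 minutes of acclimation.
3. Give a saline injection to capture the reaction to handling. Let energy expenditure (EE) settle for an interval chosen from pilot traces and applied to all mice.
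4. Give CL subcutaneously at 1 mg/kg and collect about three more hours of data.
5. Compute induced EE as the mean over a common window minus the settled baseline. Try 40–180 minutes, confirming that neither injection spike falls inside it.
6. Use `induced EE ~ genotype * sex + body mass` to compare genotypes within sex, since a deficit may persist in only one. Check whether movement accounts for any difference.
7. Put fresh, collagenase-digested brown fat in your electrode chambers, one genotype in each. Measure steady basal respiration, then add 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP successively. Repeat with the assignments reversed, and report both basal rates and rates normalized to basal.
8. Quantify depot mass, UCP1, and respiratory chain proteins, as normalized respiration cannot describe the whole depot.

Tell the reviewer that brown fat is intrinsically impaired only if the tissue results support it. A weak response in the animal with normal tissue points to a cause elsewhere in the body.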